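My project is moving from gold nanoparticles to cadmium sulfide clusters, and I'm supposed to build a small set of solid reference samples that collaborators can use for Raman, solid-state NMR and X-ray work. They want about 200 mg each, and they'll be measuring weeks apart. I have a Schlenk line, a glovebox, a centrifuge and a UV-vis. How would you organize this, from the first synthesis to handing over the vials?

I'd make one pooled, checked lot of each material and split it, so that everyone measures the same thing. First ask whether 200 mg is per sample or per technique, and agree on containers. NMR will take most of it, but usually leaves it recoverable.

Start with a published carboxylate-capped cluster synthesis, adapted to phenylacetate, since oleate-capped clusters can partly become ordinary dots during purification. Reproduce it twice at small scale before aiming for about 50% more than you need. Add ordinary CdS nanocrystals and the cadmium carboxylate as comparisons. Pool batches only when their UV-vis spectra match.

Compared with gold, these clusters are more sensitive to workup, as alcohols, moisture and heat can change their structure. Wash two or three times using dry toluene and an aprotic antisolvent such as acetone, then dry promptly under vacuum to constant mass at room temperature. The ligand effect varies between labs, so check after each wash and drying for peak shifts or new redder absorption. Cadmium dust is carcinogenic, so handle powders in the glovebox.

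Even in powder, cold can favor the isomer absorbing at 311 nm and warmth the one at 322 nm, though this also varies. Run a storage trial on your pilot batch, cold and at room temperature, redissolving a little after one day and then weekly for a month. If it drifts, bring the measurement dates together or supply fresh, matched batches.

Pack single-use vials under nitrogen, keep them dark at the temperature that worked, and retain some yourself. Include the lot number, spectrum, safety sheet and instructions to open at room temperature. Ask for low Raman laser power, temperature control during NMR spinning, and a few milligrams back to check that the sample survived.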